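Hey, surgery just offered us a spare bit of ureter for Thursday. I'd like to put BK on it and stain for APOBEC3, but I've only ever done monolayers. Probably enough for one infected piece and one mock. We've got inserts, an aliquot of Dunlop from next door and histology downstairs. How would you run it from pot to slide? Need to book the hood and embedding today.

I'd run it as an organ culture and fix both pieces at about day 21. APOBEC3 appears late, as infected cells are pushed out of the surface, so at day 14 the tissue can be full of viral antigen yet almost blank for APOBEC3. Book two hours of hood time on Thursday, another hour about four hours later, and short feeds three times a week, starting Friday. Book embedding for the Friday 22 days after setup. Check today that your approvals cover the tissue and BK at containment level 2, and get the aliquot's titre.

Ask theatre for fresh tissue in cold HEPES-buffered HBSS with antibiotics, and label the pot "no formalin". Trim off fat and cauterised ends, open it lengthways and cut two pieces about 5 mm square, handling only the edges. Fix a sliver immediately to show whether the urothelium arrived intact.

Place the pieces urothelium up on inserts in separate plates, at the air-liquid interface. A reasonable medium is 1:1 DMEM and RPMI with 5% FBS and penicillin/streptomycin. MOI means little here, so cover the surface with 20 to 30 µl of stock, giving the mock matched virus-free medium. Leave for three to four hours at 37°C in 5% CO2, then rinse gently. If the drop won't stay put, immerse each piece in a small volume for the exposure instead. Feed from below overnight, keeping the surface moist, then submerge the pieces to keep the stroma alive. Freeze spent medium at each feed, as rising BK DNA by qPCR suggests it has taken.

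Fix overnight in 10% neutral buffered formalin, without rinsing off loose surface cells, then transfer to 70% ethanol. Ask for both pieces embedded on edge, with 4 µm serial sections and both arms on each charged slide.

Run H&E, large T (cross-reactive SV40 antibody PAb416), VP1 and APOBEC3, starting with citrate retrieval and polymer HRP. Include tonsil and a no-primary control, and check which APOBEC3s your antibody recognises. Examine several levels, since the signal is patchy and mostly in virus-negative neighbours of the cells being shed. The pace can vary with donor and dose, so if you see viral antigen without shedding or APOBEC3, fix later next time, provided the mock stays healthy.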